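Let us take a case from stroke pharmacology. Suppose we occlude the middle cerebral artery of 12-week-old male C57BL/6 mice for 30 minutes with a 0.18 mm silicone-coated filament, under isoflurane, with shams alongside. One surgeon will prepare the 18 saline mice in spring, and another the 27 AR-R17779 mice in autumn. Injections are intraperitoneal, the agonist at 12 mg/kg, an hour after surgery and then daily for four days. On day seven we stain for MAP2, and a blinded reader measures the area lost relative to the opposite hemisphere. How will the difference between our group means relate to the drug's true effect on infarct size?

At first sight, the difference between our means should estimate the drug's effect. The mice match in strain, age and sex, the occlusion is standardised, and the reader is blinded. Unequal group sizes cost us only a little precision.

However, every saline mouse has one surgeon and every treated mouse has the other. Could that matter as much as the drug? It would not if the lesion were insensitive to technique, but a 30-minute occlusion lies in a range where small differences in filament seating, residual blood flow, anaesthesia time and body temperature decide whether damage stays in the striatum or spreads into cortex. Two competent surgeons can plausibly differ by tens of percent in mean lesion size, which is about what we might hope for from a protective drug. Season and animal batch change along with the surgeon.

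Nothing in our design removes this. Shams have essentially no infarct, so they cannot calibrate occlusion severity. The opposite hemisphere corrects for brain size, and blinding protects only the measurement. Nor can we adjust statistically, because neither surgeon contributes to both groups.

Our difference will therefore be the drug effect plus a surgeon and season effect of unknown size and direction, which could mimic protection or conceal it. To isolate the drug's effect, we must have each surgeon operate on both groups in the same period, with treatment randomised and concealed.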